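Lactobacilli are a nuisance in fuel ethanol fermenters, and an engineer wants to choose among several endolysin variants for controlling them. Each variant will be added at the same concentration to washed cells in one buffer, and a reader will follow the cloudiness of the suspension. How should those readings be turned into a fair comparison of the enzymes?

Turbidity mainly tracks unburst cells, and a cell can carry cuts without bursting. A flat trace therefore cannot by itself show that an enzyme is idle. On pneumococci without reductant, non-catalytic cysteine mutants of the endolysin Pal lag for an hour or more and then lyse rapidly, although wild type starts immediately.

It follows that an early slope may sample only the lag, while a late endpoint conceals it. Untreated cells also lose turbidity, so enzyme-free cells must run throughout.

Lags that long aren't established in lactobacilli. To test your cutoff, follow one flat variant and the control for three hours at your working dose and in your working buffer. A late fall well below the control shows that short runs miss activity.

Correct for control decay, inspect the raw traces too, and fit completed curves to a Boltzmann sigmoid:

y = B + (A − B)/(1 + exp((t − m)/s))

Here A and B are the upper and lower plateaus, m is the midpoint time, and s sets the width. The maximal rate is (A − B)/(4s), and the tangent there meets A at the lag, m − 2s. Keep recording flat variants, and compare the enzymes on both quantities.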